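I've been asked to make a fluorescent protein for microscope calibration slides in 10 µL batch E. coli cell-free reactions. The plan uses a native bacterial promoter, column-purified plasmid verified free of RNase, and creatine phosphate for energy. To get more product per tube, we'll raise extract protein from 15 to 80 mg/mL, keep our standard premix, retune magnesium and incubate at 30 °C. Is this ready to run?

RNase from the plasmid prep is the usual fear, but this DNA has been checked for it. What holds my attention is that one ingredient rises more than fivefold while nearly everything else stays at levels chosen before the rise. The best dose of one component can depend on how much of another is present, so a well-tuned recipe can become a poor one without any of its other numbers changing.

Here the extract is what rises, and the nucleoside triphosphates (NTPs) in the premix are left behind. I couldn't deduce the consequence, but in this system it's known: I should expect about a fifth of our ordinary yield, and I shouldn't count on magnesium to rescue it. We'd spend five times the extract for less protein. The reason is unsettled, though nucleotide consumption may contribute.

So it isn't ready. The NTP optimum climbs with extract concentration, even though high NTPs inhibit dilute reactions. I'll make the premix without them and define 1× as 1 mM each of ATP and GTP plus 0.67 mM each of CTP and UTP. Starting from 2× and about 14 mM added magnesium, I'll compare 1×, 2× and 3× at both extract concentrations, then retune magnesium around the winner. That should recover much of the loss, but with little gain over our usual yield, so I'll commit to 80 mg/mL only if the comparison justifies the extra extract.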